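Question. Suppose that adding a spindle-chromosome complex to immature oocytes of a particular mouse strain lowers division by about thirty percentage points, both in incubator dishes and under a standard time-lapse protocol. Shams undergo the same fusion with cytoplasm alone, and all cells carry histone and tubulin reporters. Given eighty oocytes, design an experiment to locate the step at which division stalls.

Model answer. Fusion damage is the obvious concern, but the shams are fused too. Locating the stall invites watching live cells, and an observing tool can affect altered specimens differently from normal ones. Some fluorescent markers, for instance, conceal a worm mutant's early skin development while showing no such effect in normal animals. With oocytes, heightened sensitivity to filming could create an apparent transfer defect.

Such an artifact would shrink or disappear away from the microscope. Here the deficit is equally large in incubator dishes, so further unfilmed groups are unnecessary.

Film forty recipients and forty shams together under the standard protocol. Time nuclear envelope breakdown, spindle assembly, chromosome alignment and anaphase in each cell, and identify the first transition at which recipients fall behind.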